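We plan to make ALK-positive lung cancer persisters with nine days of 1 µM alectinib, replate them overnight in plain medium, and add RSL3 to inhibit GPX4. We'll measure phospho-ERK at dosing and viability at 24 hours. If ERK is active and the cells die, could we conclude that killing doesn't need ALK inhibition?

You would be inferring that an influence is absent because you didn't add it. Samples can provide such things themselves, making them seem dispensable. Tobacco extract, for instance, builds an unnatural amino acid into protein without the enzyme supplied for that job, probably because native enzymes step in.

Your cells may provide the ALK inhibition, perhaps through stored alectinib, so you could mistake combination killing for independence. Despite plain medium, phospho-ALK remains suppressed a day after washout. Active ERK is no reassurance, since EGFR/HER3 can restore it while ALK is off.

Claim only sensitivity one day after washout, with suppression possibly continuing. To go further, blot phosphorylated and total ALK during the assay against parental and on-drug cells. Once ALK recovers, confirm tolerance and test RSL3 with and without alectinib.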